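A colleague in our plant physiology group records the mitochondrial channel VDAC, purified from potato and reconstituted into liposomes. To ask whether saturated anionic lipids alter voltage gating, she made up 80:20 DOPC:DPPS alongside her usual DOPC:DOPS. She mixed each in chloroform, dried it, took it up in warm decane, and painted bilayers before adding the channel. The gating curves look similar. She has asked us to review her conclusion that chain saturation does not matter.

Repeat both conditions with lipids deposited from an aqueous suspension before drawing that conclusion. DPPS is poorly soluble in decane, and chloroform and heat cannot be trusted to keep it in solution. Her curves could agree simply because little DPPS reached the bilayer. Choosing a more soluble, unsaturated substitute would discard the chain packing under study.

She should suspend 37.7 mg of DOPC and 9.1 mg of DPPS in 2 mL of pure water, giving 30 mM lipid. The matched control uses 9.7 mg of DOPS instead. Each membrane is then made as follows.

1. Blend 5 µL of suspension with 1 µL of channel liposomes. About 400 µM lipid and 400 nM protein suits t-SNARE liposomes, but is only a starting point for VDAC.
2. Cover the aperture with this droplet and keep the cup horizontal under vacuum for 60 minutes.
3. Install the dry cup at once and add 25 mM HEPES, 10 mM KCl, pH 7.4, inside.
4. Clear the lipid plug by pushing firmly on the top until buffer emerges.
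5. Add 25 mM HEPES, 100 mM KCl to the cis side.
6. Stroke the opening with a fine brush wetted in lipid-free decane, and let the hydrated lipid form a bilayer.
7. Verify thinning by capacitance, wash loose material out of cis, and check for a stable current before changing to her recording solutions. Lower the protein if too many channels appear.

This procedure has only modest support, from SNARE pores, and VDAC may not tolerate drying. She should first see whether the new DOPS membranes reproduce her familiar conductance and gating. The bilayers still contain decane, and sealing does not establish their DPPS content. Before reporting no effect, she needs independent evidence of incorporation, such as parallel SNARE membranes in which DPPS suppresses the calcium response of synaptotagmin-1 but spares that of synaptotagmin-7.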